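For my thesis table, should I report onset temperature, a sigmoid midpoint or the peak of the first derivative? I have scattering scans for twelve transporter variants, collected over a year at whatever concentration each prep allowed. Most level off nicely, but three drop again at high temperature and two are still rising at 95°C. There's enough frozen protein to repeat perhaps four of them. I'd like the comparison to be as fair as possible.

Report onset temperature, labelled as apparent aggregation onset. It is the only measure you can get consistently from all twelve, because a midpoint needs a reliable plateau and a derivative peak needs the scan to pass its steepest point.

1. Apply one rule to every curve, such as where a sustained rise exceeds the extrapolated baseline by five standard deviations of the noise. Check that the ranking survives a different threshold.
2. Exclude the late drops from the analysis, as they usually reflect aggregates settling. Mark the two rising curves as having no plateau by 95°C.
3. List protein and detergent concentrations, their ratio, prep date and replicate number beside each onset. Concentration is your main confounder, since at fixed detergent stronger samples usually show earlier onset. Raising detergent along with protein may reverse that trend, so equal ratios don't guarantee comparable scans.
4. Spend the four repeats on your reference protein and the three variants whose conclusions matter most, favouring those measured at unusual concentrations. Use one concentration, buffer, detergent level and ramp rate.
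5. If the reference stretches that far, run it at three concentrations spanning your historical range, at fixed detergent. If detergent also varied between preps, add a series at a fixed ratio, since the direction is uncertain for transporters. Treat variant differences smaller than the overall spread as unresolved.

You can add midpoints in a second column for the seven well-behaved curves as a check on the ranking. Don't use repeats just to chase the missing plateaus, which will probably still be out of range.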